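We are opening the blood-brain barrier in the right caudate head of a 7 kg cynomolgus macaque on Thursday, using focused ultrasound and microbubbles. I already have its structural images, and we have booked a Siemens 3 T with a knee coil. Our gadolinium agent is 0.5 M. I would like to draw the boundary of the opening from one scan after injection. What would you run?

Inject 1.4 mL and run T1-SPACE (T1-weighted 3D turbo spin echo with variable flip angles) at TR 700 ms, TE approximately 6.4 ms and 0.5 mm isotropic. Overlay it on your structural images and draw around the enhancing tissue. Subtle leakage is easily lost in MPRAGE's tissue contrast. FLASH fixes only that part, as vessels still enhance and mimic an opening. SPACE also removes most signal from flowing blood. Reports from other groups are mixed, so confirm that the big vessels look black and add a gradient echo on Thursday for comparison.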